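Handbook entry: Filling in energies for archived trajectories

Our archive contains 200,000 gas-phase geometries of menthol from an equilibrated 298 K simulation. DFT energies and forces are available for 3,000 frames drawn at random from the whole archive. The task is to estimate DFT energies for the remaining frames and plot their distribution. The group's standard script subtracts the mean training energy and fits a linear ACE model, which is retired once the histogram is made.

1. Establish where the model will be evaluated, because this decides whether the energy reference needs attention. In body-ordered linear fits, mean subtraction gives separated atoms the energy of the molecule and can produce false drops along unsampled torsions or stretches. Models headed there need one-body terms fixed to isolated-atom energies. Here the labeled frames were drawn at random from the very archive being scored, so the task is interpolation and the standard script is appropriate.
2. Reserve a fifth of the labeled frames for validation and testing. They represent the unlabeled frames, so their errors measure the accuracy that matters.
3. Form t = E − mean(E_train), and fit these targets together with the forces. Atomic reference calculations are unnecessary, and centering may even give slightly smaller errors within the sampled region.
4. Tune regularization on half of the reserved frames, and test on the other half to keep the final estimate independent. The error should be small compared with the histogram's width.
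5. Predict the remaining energies and add the mean back, which restores the DFT scale for plotting.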